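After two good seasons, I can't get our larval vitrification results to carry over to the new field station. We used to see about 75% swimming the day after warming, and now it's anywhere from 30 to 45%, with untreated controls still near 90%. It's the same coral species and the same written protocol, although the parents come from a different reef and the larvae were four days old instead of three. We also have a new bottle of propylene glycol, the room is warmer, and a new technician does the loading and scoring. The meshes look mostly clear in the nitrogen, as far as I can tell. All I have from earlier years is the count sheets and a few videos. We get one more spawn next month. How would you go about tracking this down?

My first suspect is loading and warming technique, followed by larval age and cryoprotectant exposure in the warmer room. Extra liquid on the mesh or a slow transfer lets ice form during warming, even when it looked clear in nitrogen. "Mostly clear" also deserves attention, since any cloudiness means ice. Older larvae may differ in permeability, and warmth increases toxicity. The bottle and reef come lower on my list.

Before the spawn, have the technician score your old videos blind and compare with the count sheets, including whether missing larvae were counted. Healthy controls don't exclude a scoring difference, because damaged larvae are the ambiguous ones. Vitrified larvae can apparently break into pieces that look and swim like small whole larvae, so the old 75% could be inflated, and the technician may be skipping small swimmers you counted. Look for totals above the number loaded, though deaths can hide splitting, and for swimmers smaller than controls at the same magnification.

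Then film the technician and an experienced operator running blank meshes. Compare blotting, exposure times and transfer speed, and watch for whitening on warming. Practise until meshes stay clear, with the warming solution right beside the nitrogen and the transfer under a second. Make fresh solutions, check the glycol's grade, and get a second lot. Hold solutions at the old room's temperature, or your best estimate of it.

At the spawn, use one larval pool and vitrify on both days three and four, with both operators each day. Aim for four or five meshes per combination, in mixed order, with untreated and cryoprotectant-only controls. On day three, add one set at the new room's temperature and one with the other glycol. Film and score everything blind, counting normally shaped, forward swimmers against the number loaded. Compare their volumes with same-age controls from scaled photographs, and if they are much smaller, treat the percentage as an upper bound on survival. Record rearing temperature and larval appearance, since warmer water speeds development.

An operator gap points to handling, and a day gap to age. Poor survival without cooling indicates toxicity or osmotic injury, so cool the solutions or dilute more gradually. Losses only after vitrification point to ice, so blot better and load fewer larvae. If everything stays low and the old counts hold up, suspect the parents, and include larvae from the original reef if you can.

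Bank your main batch on day three under the old conditions, with your most experienced operator, so the season doesn't depend on the diagnosis.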